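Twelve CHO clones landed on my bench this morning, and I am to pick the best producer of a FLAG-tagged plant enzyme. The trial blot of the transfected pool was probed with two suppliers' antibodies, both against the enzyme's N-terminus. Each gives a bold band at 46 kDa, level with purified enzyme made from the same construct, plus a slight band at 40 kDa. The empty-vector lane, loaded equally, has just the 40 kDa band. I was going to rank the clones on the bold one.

Is there any reason to distrust that choice? I would hesitate if I were looking for an endogenous protein using only these antibodies and a tagged reference. Two reagents against one end can agree on an unrelated protein, and a tag can push the reference above the native target. Here, though, my target is the tagged product itself, so the standard carries the same tag and is the proper position marker. The 46 kDa band also appears only when the cells receive the gene. The lower band occurs without it and is host background. I can rank on 46 kDa as planned.

I'll seed the clones at equal density, harvest them together and load equal total protein. Each gel gets a dilution series of the purified enzyme so that I can stay within the linear range and compare membranes. One antibody will do. After subtracting background and correcting for loading, I'll convert the signals to enzyme per microgram of lysate. Then I'll repeat the top three from fresh cultures, check that they grow well and freeze stocks.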